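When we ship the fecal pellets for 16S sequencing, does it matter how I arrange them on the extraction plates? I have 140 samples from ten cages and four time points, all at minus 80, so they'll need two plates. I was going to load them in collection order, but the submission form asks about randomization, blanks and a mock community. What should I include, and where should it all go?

Yes, it matters. Collection order would put early and late samples on different plates, making any plate effect look like change over time. I'd balance cages and time points across both plates, then randomize positions within each.

1. Assign 70 samples to each plate. If you sampled the same mice repeatedly, keep each mouse's four samples together and split each cage's mice between plates, so 72 and 68 is fine. Balance treatment groups too.

2. Add four extraction blanks per plate, scattered among the samples. These reveal reagent contamination and leakage between wells. Use different positions on each plate so a swap or rotation is recognizable.

3. Include one or two wells of whole-cell mock community per plate, all from one lot. A commercial standard such as ZymoBIOMICS tests lysis as well as PCR and sequencing, whereas a DNA mock only tests the later steps.

4. Extract three or four samples on both plates to measure the batch effect. Homogenize them before splitting, since separate pellets differ. If material is short, use aliquots of one pooled slurry from spare pellets.

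5. Leave room for the facility's PCR negatives and DNA mock, and ask which wells they reserve. All this fits within about 85 wells per plate.

6. Shuffle the positions using a random number column in a spreadsheet, paste as values, and print the map. Record plate, well, mouse, cage and time point so you can check for plate effects later.

Arrange the tubes in map order on dry ice before loading, and clean the forceps between samples. Frozen pellets jump with static, so cover the wells you aren't filling. If the facility accepts tubes, sending those with your map is easier.

Seal plates with caps or seals rated for minus 80, and ship early in the week on plenty of dry ice. Ask for one extraction kit lot, both plates on the same sequencing run, and the blanks to be sequenced even if they show no band.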